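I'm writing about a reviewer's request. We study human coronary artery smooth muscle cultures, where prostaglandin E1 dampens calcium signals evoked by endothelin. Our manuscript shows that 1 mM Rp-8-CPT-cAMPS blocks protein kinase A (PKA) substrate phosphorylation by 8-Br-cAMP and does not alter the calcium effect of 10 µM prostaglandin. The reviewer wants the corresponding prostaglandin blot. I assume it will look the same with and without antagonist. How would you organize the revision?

I would expect the antagonist to remove part of the prostaglandin signal on that blot. Your calcium effect may require only a little of the PKA that 10 µM activates. The antibody sees substrates of many pools, so it can register losses that your maximal response tolerates.

Start by measuring cAMP, bands and calcium suppression across the same prostaglandin dilutions. However sensitive calcium proves to be, assess the blot's reserve from its own curve.

Put most of your effort into the requested blot. Run vehicle, prostaglandin and an analog dose of similar phosphorylating strength, each with and without antagonist. Subtract the appropriate vehicle lane and report 1 − (evoked signal with antagonist)/(evoked signal without antagonist). Measure this carefully, because bands that remain obvious by eye may have lost much of their increase.

Then try H89. It acts at the ATP site and may block the receptor response better than the analog response. Since other kinases are also affected, back it up with the inhibitory peptide PKI and an inactive version. Trust PKI only once a blot shows it working, and express it virally if the permeant form fails.

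Replace your single-dose calcium panel with full curves. Give their maxima and ΔpIC50, subtracting inhibited from control, and convert to a fold shift with 10^ΔpIC50. Space the doses to resolve a two- to fourfold antagonist shift, and watch for lower maxima with H89 or PKI.

To explain any resistance, inhibit adenylyl cyclase at submaximal prostaglandin. Leaving a fraction f of synthesis should shift the curve by 1/f, or fivefold for 80% inhibition, provided cAMP is well mixed and roughly proportional to dose. No shift points toward locally saturated sites. Address resistant cyclase by showing that cAMP and phosphorylation decrease and checking whether a receptor that makes less cAMP suffers more.

The evidence behind these magnitudes is modest, so rely on your own fits and describe local saturation as an inference.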